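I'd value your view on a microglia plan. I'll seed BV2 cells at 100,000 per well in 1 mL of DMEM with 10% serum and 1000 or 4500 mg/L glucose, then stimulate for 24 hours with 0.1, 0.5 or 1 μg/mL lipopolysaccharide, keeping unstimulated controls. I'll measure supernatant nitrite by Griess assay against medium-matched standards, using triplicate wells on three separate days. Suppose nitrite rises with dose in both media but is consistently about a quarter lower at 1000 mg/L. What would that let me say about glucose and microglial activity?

My first question is whether the low-glucose wells simply end up with fewer working cells. At 1000 mg/L, each well holds about 5.5 μmol of glucose. If I allow an average of 200,000 cells, each consuming roughly 0.2 to 0.5 pmol per hour, they use about 1 to 2.5 μmol in 24 hours. That leaves around 3 mM or more, enough to sustain uptake and growth. A long spell in the same medium before stimulation would narrow the margin, so I'd add the lipopolysaccharide in fresh medium.

To explain the whole result, cell numbers would need to average a quarter lower across the period of nitrite production. Starting from equal seeding, that requires substantial death or a marked growth delay within about one or two doublings. I think that is unlikely at a normal blood glucose concentration. An endpoint cell count would confirm it, and would be more useful than MTT, which itself depends on metabolism.

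I also wonder about osmolarity, since the media differ by about 19 mOsm. That is only around 6%, so I doubt it accounts for the gap, though a mannitol control would settle it. The medium-matched standards already deal with differences in Griess background, assuming the formulations otherwise match.

I'd therefore take the result at face value: lipopolysaccharide-stimulated BV2 cells accumulate about 25% less nitrite over 24 hours in 5.5 mM than in 25 mM glucose, while remaining dose-responsive in both. The likeliest reading is that glucose availability modulates their nitric oxide output. I'd describe it as greater output in high glucose, because 5.5 mM isn't glucose deprivation and 25 mM is strongly hyperglycaemic. The claim covers one inflammatory output in a microglial cell line. Extending it to microglial activity generally would take cytokine or phagocytosis measurements and, ideally, primary cells.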